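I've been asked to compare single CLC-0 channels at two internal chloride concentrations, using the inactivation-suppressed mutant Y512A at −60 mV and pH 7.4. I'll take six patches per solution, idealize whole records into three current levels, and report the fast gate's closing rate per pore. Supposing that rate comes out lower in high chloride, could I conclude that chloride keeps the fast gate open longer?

Using whole records treats a suppressed process as an absent one. Disabling mutations often leave some activity, which then gets credited to whatever else is being measured. Y512A does still shut its slow gate about once a second at this voltage and pH, sometimes briefly enough to pass for fast gating. That pads the zero-current time and lowers the apparent open probability and opening rate. For those, I'd need to discard zero-current events beyond about 50 ms, or use C212S.

But does that time enter my number? The closing rate is the count of closing steps divided by 2T₂ + T₁, where T₂ and T₁ are the times with two pores and one pore open. Zero-current time appears nowhere, and an occasional slow closure barely changes a count of dozens of fast closings per second.

So yes, a clearly lower rate would mean longer fast-gate openings. I'll analyze the whole records as planned.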